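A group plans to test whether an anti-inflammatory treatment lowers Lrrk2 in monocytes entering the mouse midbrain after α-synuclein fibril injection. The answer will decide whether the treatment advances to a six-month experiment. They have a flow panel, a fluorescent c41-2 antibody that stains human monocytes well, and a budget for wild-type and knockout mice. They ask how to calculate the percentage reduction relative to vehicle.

A population's median fluorescence is roughly M = B + kL, where B is background, L is Lrrk2 per cell, and k describes staining efficiency. Knockouts have no Lrrk2, so subtracting their median gives the specific signal, S = kL. The percentage reduction is then 100 × (1 − S_treated/S_vehicle).

This ratio is meaningful only when its denominator comfortably exceeds background variation. Cultured mouse macrophages have about a fifth of the human amount, so wild-type S may be nearly zero before any treatment. The decision would then rest on noise divided by noise. Switching antibodies may not help, because the small term is L. The design follows from raising it.

1. Use JAX 012466 BAC transgenics, in which extra unmutated mouse Lrrk2 under its native promoter brings macrophages near human levels. Put knockouts in both treatment arms and every run, with a few nontransgenic littermates to test native detection.

2. Surface stain spleen cells, fix, permeabilize and titrate Alexa Fluor 647-conjugated c41-2. Maximize separation between transgenic and knockout live CD45-positive, CD11b-positive cells. If they overlap, repair the staining first.

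3. Recruit monocytes, which are scarce in resting brain, by injecting 10 µg fibrils bilaterally into the midbrain. Include saline controls. At 72 hours, collect blood and perfuse.

4. Digest midbrain in 1 mg/mL collagenase IV and 20 µg/mL DNase I for 35 minutes at 37°C, then stain.

5. Among CD11b-positive, Ly6G-negative cells, distinguish CD45-high infiltrates from CD45-low microglia. Retain both Ly6C subsets, since the negative one can be brightest.

6. Calculate S for each population, tissue and arm, then apply the ratio to monocytes. Expect little signal in microglia or T cells, and compare infiltrates with matched blood.

Support for this design is limited, so pilot it. The result describes overexpressing cells, which may behave differently. A claim about native levels needs immunoblots of sorted cells.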